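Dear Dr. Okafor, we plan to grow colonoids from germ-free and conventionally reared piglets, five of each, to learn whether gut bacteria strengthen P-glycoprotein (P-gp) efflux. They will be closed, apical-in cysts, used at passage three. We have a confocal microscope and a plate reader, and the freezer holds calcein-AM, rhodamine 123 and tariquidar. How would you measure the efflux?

Your groups differ by something that alters much of a cell's physiology, so ask what must happen between adding a probe and seeing light. If the treatment changes any of those steps, the change gets credited to the process under study. Physicists meet this logic when they use laser scattering to follow liquid crystals turning in an electric field. The field also shifts the focus, so part of the apparent turning is optical.

Your vulnerable step would be the ester cleavage that makes calcein-AM fluorescent. Faster cleavage would brighten the conventional group, and you might conclude that bacteria weaken the pump.

In mice, colonization can strongly induce carboxylesterases together with P-gp, a plausible but unproven reason why colonoids can brighten as P-gp rises. In pigs this is only a suspicion, which you can check by comparing initial calcein-AM hydrolysis rates per unit lysate protein. Either way, your cysts keep what they export, so their overall brightness cannot say which group pumps more.

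Use rhodamine 123, which is already fluorescent. Confirm polarity by staining P-gp and an apical marker, then measure luminal relative to epithelial fluorescence, with and without tariquidar. Compare the inhibitor-sensitive accumulation, keeping each piglet separate.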